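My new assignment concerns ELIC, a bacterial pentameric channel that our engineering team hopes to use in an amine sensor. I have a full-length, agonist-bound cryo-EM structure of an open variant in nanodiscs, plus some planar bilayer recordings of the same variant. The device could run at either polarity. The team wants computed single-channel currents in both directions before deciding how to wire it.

A structure like this comes from averaging many images of frozen particles, and it is usually called open because of its pore radius. That label says little about the lateral portals in the extracellular domain, which may be tighter than in a working channel. If I lock in those coordinates, I may starve the pore of incoming cations, underestimate inward current severalfold, and recommend a polarity on the strength of an artifact.

So I will give the protein a microsecond to loosen before locking anything for the current measurements.

1. I start with 5 ns at a backbone force constant of 5 kcal/mol/Å², taper it to zero across 20 ns, and continue for 25 ns.
2. I launch about four 1 µs replicates with neither voltage nor backbone restraints, retaining the agonist with distance restraints of roughly 0.25 kcal/mol/Å². Stopping early would miss motions that take hundreds of nanoseconds.
3. I follow RMSD by domain, water in the pore, and the radii of the pore, top opening and portals. Only frames after these stabilize are eligible.
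4. With no currents yet known, I select at least two frames that have water-filled pores and ordinary portal sizes for that period.
5. I restrain each backbone to its selected frame at 5 kcal/mol/Å² and prepare a deposited-coordinate control.
6. I set E = V/Lz, using box height Lz, for 0, ±100 and ±250 mV. I collect three or more 150 ns runs apiece and prolong those with few events.
7. I compute I = Q/t from the net charge Q, then check the inward slope, outward slope and their ratio against the bilayer data.

This approach has had little testing, and it can leave outward current too high. If the simulations favor a polarity and the recordings do not, the team should trust the recordings.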